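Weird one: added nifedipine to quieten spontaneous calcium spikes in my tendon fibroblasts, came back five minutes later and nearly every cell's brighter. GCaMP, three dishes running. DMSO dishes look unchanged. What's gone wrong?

My best bet is that the nifedipine really is raising calcium, through something other than L-type channels. It can do this in some fibroblasts even at 1 µM, so you may have done nothing wrong, though the mechanism is uncertain and it needs confirming in tendon cells. Three dishes with unchanged DMSO controls make handling an unlikely cause, provided you added both the same way. Check the dilution first, then try a fresh stock, protected from light, at 0.1, 1 and 10 µM. Premix it in warm buffer, because concentrated stock can precipitate and give nearby cells a huge dose.

The next possibility is a bad stock or light damage. Nifedipine breaks down readily under UV and blue light, including room light. If fresh drug behaves, discard the old tube. If only the field you imaged is bright, reduce the exposure.

Less likely is an optical effect or a rise in cell pH, which also brightens GCaMP. Nifedipine itself is barely fluorescent, but see whether cell-free background rose in your existing images, and add it to cells without GCaMP if so.

The quickest test is to record straight through the addition, comparing old and fresh stock. Take two minutes of baseline and ten in drug, wash out, then finish with 5 µM ionomycin. An instant step that includes the background is optical, while a rise confined to cells over seconds to minutes suggests calcium. Repeat in calcium-free buffer with 0.5 mM EGTA, applied just beforehand. Losing the rise points to influx, while a remaining transient suggests store release. Fura-2 is less sensitive to pH and would give an independent check, though keep the UV exposure low.

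If the rise is real, you can't read any change in spiking as L-type block. Test for those channels on a fresh dish with 50 mM KCl, replacing equimolar NaCl. If healthy cells ignore it, an L-type contribution is unlikely. If they respond, try an unrelated blocker such as diltiazem, recording its wash-in too.

If you just want the spikes gone, nifedipine may be the wrong tool, since fibroblast oscillations usually depend on IP3-driven release and store-operated entry. Try apyrase at about 5 U/mL if released ATP might be driving them, or load 10 µM BAPTA-AM for 30 minutes to suppress them whatever the source.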